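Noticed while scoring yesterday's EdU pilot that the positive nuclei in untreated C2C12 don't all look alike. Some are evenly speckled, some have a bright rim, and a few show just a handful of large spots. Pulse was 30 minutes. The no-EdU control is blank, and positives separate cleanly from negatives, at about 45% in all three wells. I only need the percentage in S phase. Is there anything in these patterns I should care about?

No, those are the normal replication patterns of cells at different stages of S phase, and they all count as positive.

- Even speckling is early S, when euchromatin replicates.
- A bright rim, often with signal around the nucleoli, is mid S.
- A few large spots mark later replication of heterochromatin, which is especially striking in mouse cells such as C2C12 because of their prominent chromocentres.

A 30 minute pulse is short enough to catch each stage separately. With a blank control, clean separation and a consistent 45%, which is reasonable for growing C2C12, your pilot has worked.

If you automate the scoring, just check that the nuclei with only a few spots pass your threshold, since their mean intensity can be lower. Then divide positives by total nuclei, counting at least 500 per well. Keep the pulse length and cell density the same in the real experiment, because C2C12 start leaving the cycle as they approach confluence.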